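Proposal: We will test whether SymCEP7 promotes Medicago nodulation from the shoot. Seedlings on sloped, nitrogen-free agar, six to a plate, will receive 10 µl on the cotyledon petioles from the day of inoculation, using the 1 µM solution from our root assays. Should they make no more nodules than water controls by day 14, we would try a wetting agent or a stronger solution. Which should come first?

Review: Both fallbacks assume that too little gets in, yet the concentration comes from a route with an obstacle that the new route lacks. Where most of a substance is stopped on the way, its working dose is inflated to compensate. Take away the obstacle and the same dose may overshoot, and more of a signal need not mean more response.

The obstacle here is the root endodermis, and the destination is the receptor CRA2 in the shoot vasculature. Easier access probably explains why petioles respond to concentrations that do nothing on roots. It does not explain why an excess inhibits, which remains unknown. Still, you should expect disappointment, and pushing in more peptide could leave you wrongly convinced that shoot delivery fails.

Try dilution first. On petioles, 1 µM reduces and delays nodulation, 100 nM has no detectable effect, and 10 pM to 10 nM promotes it. Run tenfold steps from 1 pM to 1 µM, plus water, with about 24 plants each, topping up the drops daily for five days. Keep your starting day: roots need about 48 hours' lead, but shoot dosing works at inoculation, though apparently not a day afterwards. Add an earlier count to catch delay, and compare each dose separately with water.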